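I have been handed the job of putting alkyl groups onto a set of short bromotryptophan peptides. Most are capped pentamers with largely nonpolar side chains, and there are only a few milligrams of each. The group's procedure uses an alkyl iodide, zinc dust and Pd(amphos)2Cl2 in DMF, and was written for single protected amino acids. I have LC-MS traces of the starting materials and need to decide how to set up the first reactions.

What changes between an amino acid and these peptides? Mostly, I cannot assume they will dissolve. If they sit in DMF as solids, I should expect sluggish coupling and a lot of bromine loss, and I cannot trust warming or extra zinc to save them.

I will look at each one in solvent first. Any that dissolve well in DMF can stay there. For the rest I will try 3:2 DMF/DMSO at reaction concentration. Going straight to pure DMSO is tempting, since the catalyst tolerates it, but it does better as the smaller part of a mixture. The best ratio is not well established, so I will also try 3:1 on my most plentiful peptide.

I will use dry, degassed solvent under argon, 4.4 equivalents of activated zinc, 10 mol% palladium and four equivalents of iodide, for one to two days at 40 °C.

I must also integrate the peak at minus 78 Da separately from product and bromide. If it exceeds about a tenth of the total, I will recheck dissolution and dryness first.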